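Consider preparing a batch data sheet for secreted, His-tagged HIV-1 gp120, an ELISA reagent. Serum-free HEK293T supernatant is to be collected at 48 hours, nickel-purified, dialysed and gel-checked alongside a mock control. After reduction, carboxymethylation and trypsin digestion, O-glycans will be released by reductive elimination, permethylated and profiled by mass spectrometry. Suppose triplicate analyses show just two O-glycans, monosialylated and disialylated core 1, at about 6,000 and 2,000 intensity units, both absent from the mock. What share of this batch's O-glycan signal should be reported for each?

Report about 75% monosialylated core 1 and 25% disialylated core 1. The total O-glycan signal is 6,000 + 2,000 = 8,000 units, so the shares are 6,000/8,000 and 2,000/8,000. Neither species appears in the mock, so there is no background to subtract, and permethylation stabilizes the sialic acids against loss during measurement.

Could the His tag or nickel step have skewed the mixture? Nickel captures the protein through its histidines under mild conditions, giving little reason for it to favour one sialic acid over two. More decisively, the sheet describes this tagged, purified batch. Any influence of the tag or purification is already part of the material that will go onto the ELISA plate, so it calls for no correction.

The entry can read: "O-glycans, as a share of total O-glycan signal by mass spectrometry after release and permethylation: monosialylated core 1, 75%; disialylated core 1, 25% (triplicate analyses; neither detected in the mock control)."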